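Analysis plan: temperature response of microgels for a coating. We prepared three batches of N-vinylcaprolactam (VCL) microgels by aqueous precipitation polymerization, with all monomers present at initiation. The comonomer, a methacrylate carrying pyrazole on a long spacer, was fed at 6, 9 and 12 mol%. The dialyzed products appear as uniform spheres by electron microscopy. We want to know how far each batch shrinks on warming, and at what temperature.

We will label the batches by nominal feed and proceed with ordinary temperature-dependent light scattering. Feed becomes a poor guide when a fast-reacting comonomer holds hydrophobic groups close to the backbone, as short-spacer pyrazole methacrylamides do. Such monomers can form uniform particles that leave VCL out. Ours is a long-spacer methacrylate, a type that incorporates at about its feed over this loading range, so the batch recipe needs no change.

1. Measure the hydrodynamic diameter of each diluted dispersion after equilibration at 20 and 50 °C.
2. Calculate the volume swelling ratio as the cube of the cold diameter divided by the cube of the warm diameter.
3. Heat through that interval in 2 °C steps, and take the steepest fall in diameter as the transition temperature.
4. Track polydispersity throughout. If it rises together with size, flag those points as probable aggregation and omit them from the swelling calculation.
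5. Confirm the transition by turbidity, then cool to check that the starting size returns.

We will report the ratio and transition temperature for each feed.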